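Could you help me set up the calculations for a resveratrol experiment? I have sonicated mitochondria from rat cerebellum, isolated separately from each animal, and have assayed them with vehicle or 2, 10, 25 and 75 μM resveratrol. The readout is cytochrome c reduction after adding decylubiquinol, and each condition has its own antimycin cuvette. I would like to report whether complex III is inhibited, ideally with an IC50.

The customary analysis subtracts each antimycin cuvette and fits the remainder, which treats a faster blank as a slower enzyme. Resveratrol is redox-active, and a compound that reduces cytochrome c, oxidizes quinol or shuttles electrons between them competes for the enzyme's substrates. The background need not then be equal in your two cuvettes, even at matching doses. Postpone the IC50 until you know which rate is responding.

First, list the initial rate without antimycin (T), the rate with it (B), and S = T − B for every animal and dose.

Second, express each as a change from that animal's vehicle, with confidence intervals across animals. The identity ΔS = ΔT − ΔB tells you how much of the loss belongs to the blank.

Third, put all three dose curves in your main figure, in the same absolute units. This is the deciding comparison. Inhibition is supported when T drops and B stays level. Suspect interference when B climbs and T stays level, and allow for both when they converge from either side. A broad interval around ΔT is no evidence of a level total.

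Fourth, if B climbs, test resveratrol without mitochondria against cytochrome c alone, quinol alone and both. Negative tests cannot exclude a route that depends on mitochondrial material.

Fifth, check oxygen consumption before making a catalytic claim, since extra electron transfer can also mask real inhibition.

Watch the doses in the tens of micromolar especially. Evidence for that range is thin and the mechanism is unsettled, so let your own B curve set the threshold.

If background explains the loss, report that the sensitive rate decreased because the insensitive rate increased, suggesting nonspecific electron transfer without demonstrating inhibition. If B is flat and the enzyme-free tests show no compound effect, go ahead and fit the subtracted values.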